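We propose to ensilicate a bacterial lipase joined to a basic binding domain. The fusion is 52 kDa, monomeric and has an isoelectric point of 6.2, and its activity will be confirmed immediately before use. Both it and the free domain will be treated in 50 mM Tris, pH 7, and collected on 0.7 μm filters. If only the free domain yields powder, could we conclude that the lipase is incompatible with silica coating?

Most reviewers would ask whether the enzyme had spoiled, but your activity check covers that. My concern is that two dissimilar materials face a single default, a test that tends to reward whichever is nearer its own best conditions. In RNA sequencing, for instance, lightly trimmed reads suit some assembly programs, while another recovers far fewer genes than it would after stricter trimming.

Your equivalent of light trimming is Tris, which favours basic proteins. The fusion as a whole is slightly acidic, and a basic domain can't be relied on to compensate. Such proteins can give essentially no filterable powder, probably through weak attraction to anionic silica. An empty filter would therefore show failure in Tris only.

Please add 1 mL trials, at 1 mg/mL, in 50 mM glycine at pH 7.4, with the pH monitored. This can give nearly complete capture, though evidence is limited and your lipase may differ. Include Tris with 20 mM calcium chloride as a fallback, in preference to magnesium, which can produce solids without capturing much protein. After one hour, spin and wash, then calculate capture from the protein remaining in both liquids.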